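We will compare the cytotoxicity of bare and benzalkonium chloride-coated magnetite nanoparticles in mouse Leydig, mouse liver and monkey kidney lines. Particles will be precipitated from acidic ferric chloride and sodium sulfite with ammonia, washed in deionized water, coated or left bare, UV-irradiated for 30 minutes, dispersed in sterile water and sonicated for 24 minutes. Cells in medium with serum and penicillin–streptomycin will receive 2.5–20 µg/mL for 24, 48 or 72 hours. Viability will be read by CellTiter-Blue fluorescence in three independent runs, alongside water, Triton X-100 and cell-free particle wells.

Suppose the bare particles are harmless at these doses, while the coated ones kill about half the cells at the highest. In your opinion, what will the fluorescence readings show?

CellTiter-Blue measures the reduction of resazurin to fluorescent resorufin, so the signal should follow the number of metabolically active cells unless something else reduces the dye or blocks the light.

Bacteria could reduce it, and ultraviolet light penetrates dark magnetite poorly, so I would not assume that the treatment sterilizes every particle. To distort your result, though, survivors would have to grow to substantial numbers. The particles come from acidic and then ammoniacal solutions, only micrograms enter each well, and the medium contains penicillin and streptomycin. Growth is therefore unlikely, and it would reveal itself as cloudy medium or rising fluorescence in your cell-free particle wells.

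Magnetite also absorbs the excitation and emission light. At no more than 20 µg/mL across a few millimetres of medium, I would roughly expect a loss of a few percent to around ten percent. That is far short of a halving, and it should be similar for both preparations, so it would neither create nor conceal their difference.

Your readings should therefore reflect the toxicity you have supposed. After background subtraction, bare particles should give fluorescence close to the water control at all doses and times, perhaps with a slight dip at the highest dose. Coated particles should give a dose-dependent decline to about half the control at 20 µg/mL, with the exact value varying by cell line and exposure time. Triton-treated and cell-free particle wells should both sit near the medium background.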